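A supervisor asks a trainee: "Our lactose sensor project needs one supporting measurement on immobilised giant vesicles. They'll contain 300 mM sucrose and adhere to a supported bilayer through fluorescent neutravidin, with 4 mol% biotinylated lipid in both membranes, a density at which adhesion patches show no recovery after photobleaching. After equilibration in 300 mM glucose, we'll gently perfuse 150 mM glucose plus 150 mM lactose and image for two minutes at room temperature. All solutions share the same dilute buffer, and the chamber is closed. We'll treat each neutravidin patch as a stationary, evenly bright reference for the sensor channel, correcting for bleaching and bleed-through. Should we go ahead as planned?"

We need each patch to stay put and keep its brightness pattern for two minutes. The lack of recovery after photobleaching tells us that the neutravidin is effectively immobile, so diffusion won't rearrange it. It doesn't tell us that the patch can resist force, so let's look for one.

The strongest candidate is osmotic. If we shrank the vesicles quickly, water leaving through the adhered membrane could collect in the narrow gap, raising blisters and displacing or breaking bonds. So we add up the solutes. We have 300 mM sugar inside, 300 mM outside beforehand, and 150 plus 150 outside afterwards, all in the same buffer. The lactose replaces glucose, leaving the total unchanged. Non-ideal behaviour gives differences of only a few per cent, far short of a substantial osmotic shock, and the closed chamber prevents evaporation from adding to them.

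Could permeation upset that balance? Glucose crosses a bare bilayer faster than either disaccharide, but equilibration of a giant vesicle at room temperature takes hours or longer, so very little moves in two minutes. For buoyancy, we have about 103 g/L of sugar inside, against 54 outside initially and 78 afterwards. The vesicles remain denser than their surroundings, and gentle flow is unlikely to shift a patch held by so many biotin bonds.

Then we turn to the optics. The exchange raises the external refractive index by only a few thousandths, which should barely affect fluorescence from a patch at the coverslip. Neutravidin is not a lactose-binding protein, and bleaching and bleed-through, the obvious remaining sources of intensity change, are already being corrected.

With the solutions osmotically matched, there is little risk of the reference moving or becoming uneven during this measurement, and we can go ahead as planned.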